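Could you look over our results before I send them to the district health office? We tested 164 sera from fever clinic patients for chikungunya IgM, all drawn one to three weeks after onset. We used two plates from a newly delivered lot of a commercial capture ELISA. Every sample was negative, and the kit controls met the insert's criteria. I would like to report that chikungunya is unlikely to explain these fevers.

Hold the report until a real positive serum reads positive with this lot. Some kits use biotinylated IgM for their positive and cutoff controls. It binds the plate and streptavidin-enzyme directly, so it passes even when failed antigen or detection antibody makes every patient negative. This is documented in one product, and its frequency elsewhere is unknown.

1. Run the kit controls with and without antigen and detection antibody. Persistent signal reveals a bypass.
2. Test 8 to 10 independently confirmed sera spanning negative, weak and strong chikungunya IgM results, ideally beside a working lot.
3. Most importantly, retest your patients with a confirmed weak positive and a negative serum on each plate. Reject any run in which that positive fails, whatever the kit controls show. Chart its optical density and ratio to cutoff from now on.
4. If the lot misses known positives, notify the manufacturer and use another validated assay or a reference laboratory.

For now, tell the health office that all 164 results are unverified.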